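An immunologist would naturally assume that equal attractant inside and outside a collagen droplet gives cells no direction. Yet I read that they can still wander outward, possibly because collagen captures some attractant. Subtracting that motion understates directed migration. Any control that leans the treatment's way would do likewise.

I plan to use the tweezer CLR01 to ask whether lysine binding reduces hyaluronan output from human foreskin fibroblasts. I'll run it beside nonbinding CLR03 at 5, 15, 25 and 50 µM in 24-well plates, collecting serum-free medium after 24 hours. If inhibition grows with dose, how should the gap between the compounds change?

I too am treating a manipulated sample as zero, so its own response will come off my answer. CLR03 is my uniform droplet, and output lost through cell injury is my outward drift. I expect the gap to widen initially, then perhaps stall or narrow, which I could mistake for saturation.

The particular fact I need is that CLR03 is harder on these cells than CLR01. It lowers MTT viability above roughly 16.7 µM, while CLR01 is tolerated at 50 µM. I'll locate the onset myself with MTT and nuclear counts, requiring 90% of vehicle values. Matched comparisons will stay within that range, probably at 5 and 15 µM, and I'll measure the higher CLR01 doses against added vehicle wells.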